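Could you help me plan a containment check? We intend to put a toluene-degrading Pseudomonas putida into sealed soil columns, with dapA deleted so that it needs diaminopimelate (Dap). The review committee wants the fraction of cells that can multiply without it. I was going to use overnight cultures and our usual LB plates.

Run brain-heart infusion agar containing sucrose and magnesium alongside LB. Certain wall-precursor-dependent E. coli yield roughly tenfold more D-alanine-independent colonies on it, which is reason to check whether LB flatters your Pseudomonas too.

Spread washed cells on each agar with and without Dap. Once counts settle, confirm colonies by restreaking on the same Dap-free agar, then divide by that medium's supplemented count, adjusting for dilution. Give the committee both frequencies, base your claim on the larger, and approve the strain only after following its persistence in your soil.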